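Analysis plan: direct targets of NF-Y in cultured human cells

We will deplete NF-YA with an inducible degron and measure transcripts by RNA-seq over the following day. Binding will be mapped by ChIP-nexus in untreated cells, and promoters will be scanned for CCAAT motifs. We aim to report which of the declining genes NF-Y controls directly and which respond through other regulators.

Declining genes with a promoter peak over a motif will be classed as direct. The remainder will not default to indirect, because even high-resolution ChIP can miss many occupied sites, roughly a third for the yeast counterpart Hap2/3/5. NF-Y itself can leave footprints without peaks, though whether these vanish on its loss is unsettled.

We will first calculate the fraction of independently established targets recovered. The higher it is, the more an absent peak will count. We will then look up missed targets and motif-bearing responders in a separate high-quality ChIP-seq dataset, since another map can recover most misses.

Two negatives will not be taken to exclude binding. Dependent genes with a proximal motif will remain candidates, although the predictive value of a motif alone is uncertain.

If established targets also stay missing from both maps, we will mutate candidate motifs at their native loci and measure expression with and without NF-YA. Genes that lose their NF-Y dependence will be classed as direct, and untested candidates will be reported as unresolved.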